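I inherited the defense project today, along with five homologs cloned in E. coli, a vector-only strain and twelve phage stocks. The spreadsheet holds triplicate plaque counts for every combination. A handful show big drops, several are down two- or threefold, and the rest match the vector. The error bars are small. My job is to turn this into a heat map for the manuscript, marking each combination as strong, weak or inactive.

What would "inactive" mean if I wrote it now? All I know is that about as many plaques appeared. A cell could release a fifth of the usual progeny and the infection might still spread into a visible plaque. Over three cycles in broth, that same defect would leave 125 times less phage. The small error bars do not help, because each plate would miss it in the same way.

So I need to measure multiplication in liquid before assigning labels. I will do all sixty combinations, since following up only the hits would skip the entries most likely to be wrong.

First I will check that induction does not slow any strain, because sluggish cells could make less phage anyway. Then I need a pilot time course for each phage, starting at 0.001 to 0.01 phage per cell and about three hours of shaking. I want the vector culture to amplify the phage at least a hundredfold, and I must sample before it levels off and the inhibited phage catches up.

For the real runs, I will use identically induced exponential cultures at matched density, with equal doses added to each and to a tube of medium alone for input. Afterward I will remove the cells and titer everything on the permissive vector-only strain, so the defense cannot act twice. I need at least three biological replicates.

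R is final titer divided by input titer. Each square gets the mean of log10(vector R / homolog R), with its uncertainty in a table. A run whose control barely amplifies tells me nothing and must be redone. Leftover input caps the measurable protection and cycle times differ, so I will compare homologs within a phage.

The figure will show both assays side by side, with "no defense detected" only where both are negative. The evidence that liquid gives stronger, steadier effects comes from one abortive-infection family, so the paired maps will show whether that holds for ours.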